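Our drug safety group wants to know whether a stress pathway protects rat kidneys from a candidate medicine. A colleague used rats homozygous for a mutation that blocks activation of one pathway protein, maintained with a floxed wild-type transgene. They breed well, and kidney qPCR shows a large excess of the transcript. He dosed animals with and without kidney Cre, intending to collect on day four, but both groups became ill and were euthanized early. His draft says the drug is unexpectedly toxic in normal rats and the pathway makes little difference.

The draft risks overstating the drug's toxicity and understating the pathway's protection, because neither group has been shown to be normal. The Cre-negative rats get all their functional protein from the transgene. Even a nearly tenfold rise in mRNA can leave that protein outnumbered by the mutant form, sustaining everyday health yet failing under acute injury. He should proceed as follows.

1. Replace the control, which matters most. Breed heterozygous and homozygous transgene carriers, each with and without Cre. Cre-negative heterozygous littermates have an endogenous wild-type allele and should be the reference. Analyze rescued homozygotes on their own as possible partial mutants.

2. Quantify the protein in kidney. Divide its total level in carriers by that in rats without the transgene to obtain R, then estimate the homozygotes' wild-type fraction as (R − 1)/R. An R of 1.5 would mean one third, against a nominal half in heterozygotes. Because this assumes constant mutant protein, also compare pathway activation and downstream gene induction after dosing.

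3. Pilot the drug in all four genotypes across the full four days, with close observation and humane endpoints. Follow serum creatinine, urea, TUNEL staining and cleaved caspase-3. A shorter pilot could miss damage that the transgene merely postpones.

4. Set collection ahead of the first decline in the most vulnerable group. If day four is essential, pilot a lower dose first.

5. Admit rescued homozygotes as controls only if they match heterozygotes in signaling, kidney injury and survival under this treatment.

The evidence for this kind of failure is narrow and comes from mice. Too little wild-type protein is the likely cause but is unproven, and no protective level is known. His transgene may rescue fully, which the pilot will reveal, and the rescued rats may still be suitable controls for unstressed work.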